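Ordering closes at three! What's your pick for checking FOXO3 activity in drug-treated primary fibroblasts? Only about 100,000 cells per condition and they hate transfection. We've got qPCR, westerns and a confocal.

I'd use qPCR of endogenous targets, backed by FOXO3 immunofluorescence. Neither needs transfection, and together they show both transcriptional output and localisation within your cell budget.

Before three, order a micro-scale RNA kit with DNase, eight-well imaging chambers and a total FOXO3 antibody validated for immunofluorescence (Cell Signaling's rabbit monoclonal D19A7 is a good choice). Get predesigned primers for PIK3IP1, CDKN1B, BCL2L11, GADD45A and SESN3, with TBP and HPRT1 as references. Add LY294002 as a positive control, and check that you have reverse transcription reagents, fluorescent anti-rabbit secondary and DAPI.

For each condition, put about 70,000 cells in a 12-well for RNA and 10,000 in each of two imaging wells. Fix one at 1 to 2 hours and the other when you harvest RNA, with 8 hours a reasonable first try. Use 4 percent formaldehyde for 15 minutes, permeabilise with 0.2 percent Triton, and measure the nuclear to cytoplasmic ratio in at least 100 cells. Run vehicle and 20 micromolar LY294002 alongside, in three independent experiments.

Keep the cells subconfluent, passage-matched and in their usual serum, because starvation and contact inhibition can activate FOXO and hide your effect. Spike the drug into the existing medium, since fresh serum pushes FOXO3 out of the nucleus. If you expect inhibition, start in low serum instead and use 100 nanomolar insulin for 30 minutes as your nuclear export control.

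A western for phospho-Thr32 and total FOXO3, plus phospho-AKT, is worthwhile if you suspect the drug acts through AKT. Otherwise I'd skip it, as it would consume most of a sample and miss other routes of regulation.

Nuclear entry plus several rising targets is good evidence of activation, but FOXO1 shares those targets. To pin it on FOXO3, add a FOXO3 siRNA pool, a non-targeting control and RNAiMAX to the order. Fibroblasts that hate plasmids usually tolerate siRNA well, at 10 to 20 nanomolar for 48 to 72 hours before treatment.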